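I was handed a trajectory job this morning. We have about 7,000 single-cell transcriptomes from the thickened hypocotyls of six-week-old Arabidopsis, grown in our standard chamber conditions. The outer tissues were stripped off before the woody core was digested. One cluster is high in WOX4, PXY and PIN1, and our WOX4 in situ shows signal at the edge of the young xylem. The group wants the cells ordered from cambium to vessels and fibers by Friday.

My first decision is the root. When would these markers mislead me? In debarked stems such as poplar, most cambial initials leave with the bark, and ray parenchyma, which expresses the same genes, can rank highest. An endpoint then passes for the origin. In situs seem to agree, because rays cross young xylem. With that material, I would match clusters to whole transcriptomes of microdissected rays, vessels and fibers before choosing a direction.

But this is normally grown Arabidopsis, whose wood has no rays. There is no ray cluster to mistake for cambium, so I can use the markers as usual and skip microdissection.

I will root pseudotime in the WOX4/PXY/PIN1 cluster and fit branches toward vessels and fibers. Labs have had mixed results with these annotations, so I should check that meristem genes peak at my root and wall genes rise along both branches. Stripping may have removed some initials, so I will call the root the earliest sampled state. Without lineage tracing, the order remains a hypothesis.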